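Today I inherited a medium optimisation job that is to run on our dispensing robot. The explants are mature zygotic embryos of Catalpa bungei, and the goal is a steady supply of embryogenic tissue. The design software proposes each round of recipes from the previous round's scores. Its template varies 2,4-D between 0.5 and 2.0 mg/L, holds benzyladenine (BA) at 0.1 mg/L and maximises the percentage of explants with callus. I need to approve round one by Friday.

Both the search range and the score worry me. Throughout that range, I would expect brown callus that dies when subcultured, and the software would count it as success.

I'll replace the template with MS containing 0.2 mg/L naphthaleneacetic acid (NAA) and 1.0, 1.5 or 2.0 mg/L BA. Each recipe gets three replicates of about 27 explants, kept dark at 25°C. On day 20 I'll enter green, yellow and brown counts separately. The target will be the green fraction, with less browning deciding close calls. A little over half would be a good response.

Embryogenic tissue comes later, so the robot must pour two more media. Green, compact callus goes into 16-hour days on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Whatever turns yellow-green goes onto 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Staying on DKW would probably stall it.

Little is known about how well this carries between genotypes. I want to see actual embryos before accepting the software's winner.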